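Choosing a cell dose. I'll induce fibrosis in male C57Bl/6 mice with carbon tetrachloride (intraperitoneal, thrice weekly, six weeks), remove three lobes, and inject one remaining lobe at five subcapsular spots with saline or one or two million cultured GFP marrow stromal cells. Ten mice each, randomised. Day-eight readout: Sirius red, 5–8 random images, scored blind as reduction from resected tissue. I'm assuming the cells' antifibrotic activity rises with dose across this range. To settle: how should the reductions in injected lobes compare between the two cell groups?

I first wonder whether the scar could run out. Once carbon tetrachloride stops, regression and regrowth after resection will lower Sirius red area even with saline. To erase a dose difference, though, one million cells would have to bring staining almost to normal. Six weeks of injury typically raises it severalfold, and septa take weeks to clear, so I expect room for improvement at day eight.

Could any injected cells lower the reading just by their bulk? At roughly 2–4 picolitres each, the extra million occupy 2–4 microlitres in a lobe of roughly 300–500 microlitres. That is about 1% dilution, against the tens of percent a useful treatment would remove. A nonspecific inflammatory effect on collagen remains possible, and saline cannot exclude it, but that concerns mechanism and gives me no reason to reverse the ranking. Each spot receives 200,000 or 400,000 cells, and only near-total loss of the extra cells would cancel the higher dose.

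Given the assumed rise in activity, I expect the two-million-cell lobes to show the larger reduction from their resected baseline, with one million intermediate and saline smallest. The reduction need not double.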